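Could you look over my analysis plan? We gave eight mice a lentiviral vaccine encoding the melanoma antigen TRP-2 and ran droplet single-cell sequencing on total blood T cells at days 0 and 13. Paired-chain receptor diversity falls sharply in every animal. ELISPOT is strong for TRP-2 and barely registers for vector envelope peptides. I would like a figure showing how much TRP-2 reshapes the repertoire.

Comparing with baseline credits TRP-2 for everything the injection did. Empty vector can reduce diversity about as much as vaccine, even with a weak envelope ELISPOT, which tests only one cytokine and the peptides supplied. Pairing chains does not reveal specificity.

Sequence vaccine and empty-vector groups matched for production, dose, route and schedule. Downsample to equal cell numbers, then compare each mouse's log10(diversity after/diversity before) between groups. Only the excess drop supports a TRP-2 effect. Also compare V/J usage and the share held by clones above 1%, which may separate the groups better.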